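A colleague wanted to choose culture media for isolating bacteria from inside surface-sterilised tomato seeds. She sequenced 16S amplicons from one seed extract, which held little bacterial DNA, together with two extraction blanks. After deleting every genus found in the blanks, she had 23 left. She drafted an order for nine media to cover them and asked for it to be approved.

Review: Hold the order, because some targets may be reagent DNA. Contaminants near or below one copy per reaction appear haphazardly, often escaping the blanks.

Establish whether blanks divided before PCR agree on a dominant contaminant. If they do, divide each genus's seed reads by that contaminant's seed reads, using the unfiltered table. Buy media for ratios above 1. Treat ratios from about 0.2 to 1 as probable only for genera absent from all blanks, and disregard lower ones. Lacking such a contaminant, replicate the seed PCR and target only reproducible genera unexplained by controls.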